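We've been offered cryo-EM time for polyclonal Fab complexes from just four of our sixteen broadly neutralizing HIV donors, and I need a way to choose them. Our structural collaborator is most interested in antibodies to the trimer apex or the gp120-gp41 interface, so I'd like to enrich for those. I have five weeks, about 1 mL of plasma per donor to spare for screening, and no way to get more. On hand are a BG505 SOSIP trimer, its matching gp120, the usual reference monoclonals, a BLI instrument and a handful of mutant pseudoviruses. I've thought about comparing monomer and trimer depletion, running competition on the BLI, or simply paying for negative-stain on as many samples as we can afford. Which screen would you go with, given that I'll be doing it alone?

I'd pair mutant pseudoviruses with depletion. Apex and interface activity usually survives gp120 adsorption, but N332 activity can too, so depletion alone could waste your slots. How often varies between cohorts, so compare both assays for each donor. BLI competition alone can mislead through steric blocking, and negative-stain on everyone consumes too much plasma.

Test everyone on single and double N332 supersite glycan knockouts, ideally in four backgrounds, plus apex (160, 166, 169, 171) and interface mutants. Request missing ones now. Consistent N332 dependence lowers a donor's priority, whatever adsorption shows.

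Adsorb about 100 microliters per donor on gp120 for three rounds alongside blank beads, confirm depletion by ELISA, and test BG505 T332N plus two sensitive viruses. Where activity survives, deplete with SOSIP, checking the beads first with PGT145 and PGT151. Lost neutralization shows that your trimer binds the relevant antibodies and excludes MPER, which it lacks, but not N332.

Rank by apex and interface mutant effects, breaking ties by BLI competition against those monoclonals. Aim to finish in three weeks, reserving 600 microliters each for negative-stain on the best six, and book that now.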